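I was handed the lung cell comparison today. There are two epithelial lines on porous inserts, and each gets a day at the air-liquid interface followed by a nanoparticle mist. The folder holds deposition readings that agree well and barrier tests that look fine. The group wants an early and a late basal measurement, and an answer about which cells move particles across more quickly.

What do the particles actually land in? It will be whatever liquid each line has built up overnight, and nothing in the folder tells me how much there is. If one layer is severalfold deeper, its particles start more dilute and have farther to go. I could mistake that for sluggish cells.

So I need about ten spares per line, untouched by barrier assays. At exposure time I'll pipette off their liquid without rinsing and calculate 10 × µL / cm² to get micrometers. Under about 10 µm, I'll have to settle for an upper bound or book the confocal. After adding the mist's depth, I can estimate µg/mL as 10 × dose in ng/cm² / total micrometers.

Basal samples alone won't show where particles are waiting. I'll wash the undersides and switch plates after dosing, then keep two apical rinses separate from cells and medium at both harvests.

If the wetter culture holds particles on top and later catches up, that is only suggestive. I'd vary depth deliberately, retest the barrier, and see whether the lag moves with it.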